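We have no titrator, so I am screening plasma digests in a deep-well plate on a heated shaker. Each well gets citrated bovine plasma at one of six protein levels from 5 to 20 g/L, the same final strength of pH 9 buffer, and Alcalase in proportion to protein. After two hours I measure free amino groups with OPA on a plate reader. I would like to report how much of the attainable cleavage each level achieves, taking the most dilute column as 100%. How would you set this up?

Dialyse the plasma before any of it goes into the plate. Its small solutes can hold hydrolysis down whichever instrument reads the result. Your most dilute column has as much of them per unit of enzyme as every other, and may itself be about a third low. Calling it 100% would hide that loss, even if neighbouring columns agreed.

Set some plasma aside and put the rest in tubing with a cutoff around 14 kDa. Keep replacing the cold distilled water outside until its conductivity remains close to that of fresh water. The volume inside will shift, so run a new protein assay before working out your pipetting and enzyme amounts.

Lay out dialysed and untreated plasma in adjacent rows with identical buffer, and check that the pH holds. Give each its own time-zero blank, because dialysis also removes free amino acids. Report amino groups released per gram of protein without normalising to any column.

The dialysed rows show the effect of loading, and the difference between rows shows the effect of dialysis. My estimate of the loss rests on limited evidence, so rely on that difference for your plasma.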